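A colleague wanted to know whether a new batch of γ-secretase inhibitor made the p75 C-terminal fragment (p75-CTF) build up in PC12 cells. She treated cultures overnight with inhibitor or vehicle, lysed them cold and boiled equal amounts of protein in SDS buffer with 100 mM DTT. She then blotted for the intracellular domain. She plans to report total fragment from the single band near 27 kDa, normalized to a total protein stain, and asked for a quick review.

Her preparation suits her question. Trouble with p75-CTF arises when reductant is left out to preserve its Cys257-linked dimer. The fragment can then smear and lose monomer signal, probably by aggregating, and 1% β-mercaptoethanol is used to clear the lane while keeping the dimer. Her samples, however, were boiled in 100 mM DTT, and she needs only the total amount. Full reduction gathers the fragment into one band, which is ideal for that purpose. She should keep her buffer, check that the signal is unsaturated and quantify as planned.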